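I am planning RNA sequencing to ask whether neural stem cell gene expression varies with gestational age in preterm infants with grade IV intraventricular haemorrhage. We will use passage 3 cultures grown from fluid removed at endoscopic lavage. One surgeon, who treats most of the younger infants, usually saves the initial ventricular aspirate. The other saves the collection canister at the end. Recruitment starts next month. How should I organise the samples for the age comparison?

Get both surgeons to save the same material, namely the first syringe of bloody cerebrospinal fluid, taken before irrigation. Canisters hold mostly lavage, and lavage cultures can be expected to have less than half the CD133-positive fraction at your chosen passage. Because your older infants would mainly supply canisters, a difference in cell composition could pass for an age effect.

1. Write into the protocol that a 50 mL syringe goes on the outflow channel, with minimal suction, before any Ringer's solution is given.
2. Spin that sample promptly at 370 × g for 10 minutes, and never top up a small pellet from the canister.
3. Use identical coating and stem cell medium for all donors, passaging at 12,000 cells/cm².
4. Before extracting RNA, record CD133 positivity and confirm that CD45 is absent.
5. Leave canister-only cases out of the main analysis, and balance ages across sequencing batches.

The source effect has not been widely confirmed. You can gauge it by culturing lavage separately from your earliest recruits and comparing CD133 within each infant.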